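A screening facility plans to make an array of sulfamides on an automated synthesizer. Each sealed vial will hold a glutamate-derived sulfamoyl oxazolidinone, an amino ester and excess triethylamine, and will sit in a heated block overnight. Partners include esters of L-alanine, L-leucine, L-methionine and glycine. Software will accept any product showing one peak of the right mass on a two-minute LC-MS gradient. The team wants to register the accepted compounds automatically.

Every vial holds an enolizable stereocentre in hot base for hours, and the acceptance test may be blind to its inversion.

**1. Could a mixture pass?**

Yes. Diastereomers have equal masses and may coelute on a fast gradient, even when the wrong one approaches half the product. Before registration, examine representative crude and purified samples by NMR, prepared for duplicated signals. Validate a slower gradient by adding product made from a D partner.

**2. Is the glycine vial a useful control?**

It cannot reveal the problem on an ordinary column. Glycine has no stereocentre, so inversion of glutamate gives an enantiomer, which requires chiral HPLC.

**3. How should the array be redesigned?**

Convert the glutamate ester hydrochloride to its sulfamoyl chloride by heating with sulfuryl chloride in base-free acetonitrile. Remove the excess reagent, which could attack methionine, and dispense the worked-up intermediate with each partner in dichloromethane. Chill the block, dose triethylamine last and mix for half an hour at ambient temperature. This removes the suspected cause, but evidence beyond aspartate and glutamate is lacking, so keep measuring ratios.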